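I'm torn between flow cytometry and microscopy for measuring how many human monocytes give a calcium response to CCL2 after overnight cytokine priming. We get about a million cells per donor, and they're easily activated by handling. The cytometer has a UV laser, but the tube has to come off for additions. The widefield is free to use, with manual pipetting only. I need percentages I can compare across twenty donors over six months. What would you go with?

I'd use flow with Indo-1, because the ratio tolerates loading differences and suspension avoids activation by adhesion.

1. Prime in polypropylene, load with 2 µM Indo-1 AM for 30 minutes at 37°C, wash gently and rest for 20 minutes.
2. Use about 150,000 cells per warmed tube. Record 30 seconds of baseline, add 10 nM CCL2 and record for two minutes, keeping the gap consistent and under ten seconds.
3. Include buffer and ionomycin controls for every donor.
4. Report the percentage above baseline's 99th percentile in a fixed early window, separately for CCL2 and buffer. Cells already activated by handling could raise that gate and hide responders, so if baselines show a high tail, cap it at one ratio fixed from quiet, unprimed cells.

Flow gives a snapshot, so it underestimates total responders. Pilot two donors, and if the signal is already falling when acquisition resumes, switch to widefield with gentle additions.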